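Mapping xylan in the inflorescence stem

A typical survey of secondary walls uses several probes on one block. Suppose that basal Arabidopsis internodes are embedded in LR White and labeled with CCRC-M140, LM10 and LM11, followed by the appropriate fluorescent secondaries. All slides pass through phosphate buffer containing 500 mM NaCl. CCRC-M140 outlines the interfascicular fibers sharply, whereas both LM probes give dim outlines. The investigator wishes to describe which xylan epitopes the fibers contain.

The dim images cannot yet be interpreted. The high salt customary for mouse CCRC antibodies can make rat LM and JIM antibodies bind inconsistently, imitating either scarce xylan or a failed anti-rat secondary.

Prepare 10 mM potassium phosphate, pH 7.2, in two versions. Keep 500 mM NaCl (29.2 g/L) for CCRC slides. For separate LM slides, use 100 mM NaCl (5.84 g/L) in every wash and in the secondary diluent. Matching the block and primary diluent is a reasonable precaution. Hold each antibody's buffer constant across samples and report it.

This advice rests on one laboratory's experience, so verify it on replicate adjacent sections at both concentrations, with identical lots, dilutions, times and exposure. Include known positive tissue and no-primary controls in each, since lower salt may increase background.

Recovery of specific signal at 100 mM means the original labeling should be repeated. Positive tissue that is dim in both buffers directs attention to the antibodies. If that tissue is bright at 100 mM and the fibers remain dim, they have few accessible epitopes, although masked or substituted xylan may be plentiful.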